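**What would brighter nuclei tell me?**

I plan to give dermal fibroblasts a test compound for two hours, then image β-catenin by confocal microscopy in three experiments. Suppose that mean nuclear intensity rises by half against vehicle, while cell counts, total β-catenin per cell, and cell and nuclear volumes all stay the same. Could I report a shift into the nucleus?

**Best answer**

A local reading can rise simply because there is more protein everywhere, making a well-stocked cell look responsive. TGFβ can do that to fibroblasts, raising nuclear and "active" β-catenin without Wnt transcription. Reports vary, so TGFβ users should check the per-cell nuclear:cytoplasmic ratio, which can drop slightly, whereas APC knockdown raises it.

But that explanation requires extra protein, and your supposed result has none. With the same total and the same volumes, a gain in the nucleus must come from elsewhere in the cell.

So yes, read it the usual way. Compare nuclear intensity with vehicle, paired by experiment, and report nuclear redistribution, consistent with canonical Wnt activation.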